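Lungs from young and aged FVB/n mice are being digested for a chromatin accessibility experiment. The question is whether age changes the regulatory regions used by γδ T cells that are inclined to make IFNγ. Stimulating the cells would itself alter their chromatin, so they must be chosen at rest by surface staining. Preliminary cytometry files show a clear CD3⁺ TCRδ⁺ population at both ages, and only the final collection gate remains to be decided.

Each subset contributes to a gate according to this relation:

Cells collected = subset size × fraction staining positive.

In C57BL/6J, NK1.1 staining favors CD27⁺, IFNγ-biased cells, making it the customary choice. In FVB/n, it favors CD27⁻, IL-17-biased cells, particularly Vγ6⁺ cells, which also form the largest lung subset. Both factors therefore push an NK1.1⁺ gate toward the wrong chromatin.

Instead, collect CD27⁺ γδ cells irrespective of NK1.1, setting the boundary by fluorescence-minus-one. This only enriches, and the evidence is limited, so check IFNγ and IL-17A in stimulated spare aliquots at both ages.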